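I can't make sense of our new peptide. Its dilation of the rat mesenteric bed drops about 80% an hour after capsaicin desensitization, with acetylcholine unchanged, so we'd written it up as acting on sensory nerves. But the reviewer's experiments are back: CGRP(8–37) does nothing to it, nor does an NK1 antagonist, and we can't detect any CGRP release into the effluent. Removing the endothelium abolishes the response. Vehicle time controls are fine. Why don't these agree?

They disagree only if capsaicin acted solely on sensory nerves. My best bet is that your peptide dilates through endothelial NO. The CGRP that capsaicin releases can nearly shut down NO production within an hour, while prostanoids and hyperpolarization keep acetylcholine dilation unchanged.

I'd consider these explanations, in order.

1. Capsaicin removed the NO. Test the peptide in fresh beds with L-NAME (100 µM, 45 minutes) and indomethacin (10 µM), against indomethacin alone. Then confirm the loss in your preparation by giving 100 nM acetylcholine in 70 mM KCl (replacing sodium) with indomethacin, which isolates NO, an hour after capsaicin or vehicle. Relaxation should fall while nitroprusside still works. Giving 300 nM CGRP(8-37) from 15 minutes before and throughout capsaicin should protect the peptide response. Verify antagonist washout and desensitization afterwards.

2. Capsaicin affected the endothelium directly. It could have desensitized TRPV1 there, although endothelial expression is disputed, or had off-target effects, particularly at 10 µM or above. Repeat with 1 µM for 20 minutes, confirming that nerve-evoked dilation is gone. If the peptide still works, those nerves aren't required. If it doesn't, and NO loss is excluded, try a TRPV1 antagonist such as SB-366791 (10 µM) in fresh beds, where block would implicate the channel without locating it.

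3. The nerves release another transmitter that needs the endothelium. ATP is a candidate, so try suramin (100 µM), bearing in mind its poor selectivity. I'd pursue this only if independent denervation also removes the response.

4. The negative CGRP results are misleading and denudation damaged the nerves. This needs several failures together, but is easy to check. CGRP(8-37) should block nerve-evoked dilation, your assay should detect capsaicin-evoked release, and denuded beds should still respond to nerve stimulation and nitroprusside.

The best test of nerve involvement is to remove the nerves without capsaicin. Cold storage in Krebs at 4 °C for about 72 hours is practical, provided nerve-evoked dilation disappears and acetylcholine holds up, including its NO component. If the peptide still dilates, it doesn't need those nerves. If storage harms the endothelium, look instead for peptide-evoked calcium signals in freshly isolated mesenteric endothelial cells.

For the revision, I'd withdraw the sensory nerve claim and describe the dilation as endothelium-dependent and capsaicin-sensitive, possibly through NO loss, with no evidence that CGRP or NK1 receptors mediate it.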